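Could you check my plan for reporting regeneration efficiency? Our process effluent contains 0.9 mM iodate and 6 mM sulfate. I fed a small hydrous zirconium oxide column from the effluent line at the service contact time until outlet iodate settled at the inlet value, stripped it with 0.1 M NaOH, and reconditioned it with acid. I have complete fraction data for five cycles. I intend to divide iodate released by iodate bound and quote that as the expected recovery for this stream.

Your column was loaded straight from the stream it will treat, so your calculation is the right one. Forecasts go wrong when the residue left by concentrated pure iodate is applied to more dilute, sulfate-bearing water, which usually leaves very little. Your data already reflect the real iodate concentration, sulfate and pH. For each cycle, sum feed minus effluent concentration times fraction volume, including any negative terms, and divide the amount stripped by that total. List the first cycle separately, since it can be lower, and quote the later cycles for routine operation.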